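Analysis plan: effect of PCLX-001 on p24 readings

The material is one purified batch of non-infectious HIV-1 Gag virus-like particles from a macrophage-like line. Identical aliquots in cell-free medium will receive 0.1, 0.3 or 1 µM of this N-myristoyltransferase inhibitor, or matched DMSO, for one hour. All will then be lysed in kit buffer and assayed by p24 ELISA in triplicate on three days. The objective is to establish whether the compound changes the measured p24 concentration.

Most analysts would simply compare the ELISA values with DMSO, and that is the correct analysis here.

That comparison becomes misleading when the inhibitor is given to Gag-producing cells and medium p24 is taken to represent budding. Unassembled Gag can apparently leave those cells in soluble form, raising the total while particles decline, so pelleted Gag must then be measured separately. In this design the compound meets finished particles in cell-free medium. No cells are present to make or release Gag, and every tube starts with the same amount of antigen. Sucrose pelleting is therefore unnecessary.

We will interpolate concentrations from each plate's standard curve, correct for dilution and average the triplicates. For each dose and day, recovery will be calculated as 100 × treated p24 ÷ matched DMSO p24. We will report the mean and its confidence interval, treating days as the replicates.

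An interval lying within our chosen limits of 80% to 120% will be accepted as showing no meaningful effect. A consistent, dose-related departure will be reported as interference with the assay.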